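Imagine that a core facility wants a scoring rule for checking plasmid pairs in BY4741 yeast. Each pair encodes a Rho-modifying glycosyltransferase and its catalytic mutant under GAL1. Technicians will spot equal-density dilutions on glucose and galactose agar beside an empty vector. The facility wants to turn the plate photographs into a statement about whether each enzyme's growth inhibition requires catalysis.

A spot's density reflects the cells deposited and their subsequent growth. Matching A600 fixes the first term, so differences between rows reflect growth on either sugar. Given comparable protein levels after brief induction, the effect of catalysis is then mutant growth minus wild-type growth on the same plate.

When neither grows, that difference is zero whether or not catalysis matters. In another strain, some such enzymes give this outcome on galactose yet separate from their mutants on glucose, so check for it here. Evaluate both plates, and wherever vector and mutant grow but wild type is inhibited, report catalytic dependence under that condition.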